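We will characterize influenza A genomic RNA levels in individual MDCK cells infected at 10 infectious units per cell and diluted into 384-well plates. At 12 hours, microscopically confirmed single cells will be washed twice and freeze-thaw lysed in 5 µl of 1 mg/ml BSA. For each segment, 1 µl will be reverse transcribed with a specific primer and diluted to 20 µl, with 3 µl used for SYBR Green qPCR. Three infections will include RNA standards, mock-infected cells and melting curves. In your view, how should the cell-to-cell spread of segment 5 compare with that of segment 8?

I first want to know how much of a cell reaches each reaction. One fifth of the lysate, followed by 3 of 20 µl, gives 3%. At roughly 1,000 to 100,000 copies of a segment in a productive cell at 12 hours, that is 30 to 3,000 templates before reverse transcription losses. Sampling noise is then about 2 to 20%, or somewhat more with those losses. It would need to approach severalfold to rival the likely biological variation, so it should matter only in the weakest cells.

Next I wonder whether freeze-thaw lysis recovers the two segments unevenly. Both are packaged in similar ribonucleoproteins, many already cytoplasmic by this time, and both come from the same lysate. Incomplete release should largely affect them together, while a constant difference in primer efficiency would shift a distribution without changing its relative width.

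Biologically, ten infectious units per cell means that nearly every cell receives both segments. Both then undergo random early losses and amplification by the same polymerase, using the same nucleoprotein supply. Although segment 5 encodes that nucleoprotein, a shortage would restrict segment 8 too. Splicing of segment 8 concerns its mRNA, so it adds no direct variability to genomic RNA.

I expect similarly broad spreads for the two segments, roughly two to three orders of magnitude from lowest to highest, with levels positively correlated across cells and occasional cells deficient in one. I would compare standard deviations of log copy numbers, since the means may differ.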